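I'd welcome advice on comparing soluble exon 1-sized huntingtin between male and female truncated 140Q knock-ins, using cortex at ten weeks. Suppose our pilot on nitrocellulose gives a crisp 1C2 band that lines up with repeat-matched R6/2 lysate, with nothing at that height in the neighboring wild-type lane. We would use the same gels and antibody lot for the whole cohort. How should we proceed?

With that pilot, you should keep 1C2.

The concern in truncated 140Q brain is a false negative: 1C2 can leave the exon 1-sized fragment undetected where mEM48 reveals it. That is why mEM48 is normally the starting antibody, and why a blank 1C2 lane cannot establish absence. But the outcome varies from one laboratory to another, and a controlled blot of your own material decides the matter.

Your pilot would be that blot. Alignment with a repeat-matched exon 1 control places the band correctly on your gel. The empty wild-type lane excludes mouse IgG heavy chain, which runs near 50 kDa and could otherwise be mistaken for the fragment.

For the cohort, hold the lysis, gel and transfer conditions constant. Use a dilution series to choose a load within the linear range, put both sexes on every gel, and carry the two controls along. Normalize each band to total protein, treat each mouse as one replicate, and make the comparison with 1C2.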